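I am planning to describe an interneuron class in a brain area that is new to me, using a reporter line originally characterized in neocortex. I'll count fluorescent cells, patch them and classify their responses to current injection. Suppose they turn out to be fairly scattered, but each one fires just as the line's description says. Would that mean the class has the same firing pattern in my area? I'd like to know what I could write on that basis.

I could write that the labeled cells fire that way. My pipette would never have sampled the members of the class that the reporter misses, and they could be the majority. In mouse piriform cortex, the somatostatin reporter GIN is sparse and keeps its expected regular spiking, yet roughly two-thirds of SST-Cre cells in layer 3 are fast-spiking.

Nor can I predict firing from my cell counts. G42 is also sparse in anterior piriform cortex, but in young mice its cells there have high resistance, broad spikes and strong adaptation, unlike its fast-spiking neocortical cells. Neither example tells me what my line will do, so I have two things to establish.

The first is whether the published numbers apply. Before fixing any protocol, I'll record about five reporter cells in my area and five in neocortex within the same slices. For each I'll take input resistance, spike width and maximum firing rate. If both sets agree with the literature, I can plan with its values. If neither does, I'll look at my technique, the animals' age and the line itself.

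If my area alone is different, I'll drop the borrowed values, work from my measurements and stain for the class marker. Positive reporter cells would suggest a local variant. Negative ones among positive neighbors could be another type, immature cells, or cells stained too faintly to see.

The second is whether my cells represent the class, and the result I'm imagining leaves that wide open. I need the corresponding Cre line labeled in the same area, so that I can compare density and firing layer by layer. If it reveals many more cells with other firing patterns, I'll describe my reporter cells as a subset. I'll request the Cre animals now and make that comparison before writing about the class.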